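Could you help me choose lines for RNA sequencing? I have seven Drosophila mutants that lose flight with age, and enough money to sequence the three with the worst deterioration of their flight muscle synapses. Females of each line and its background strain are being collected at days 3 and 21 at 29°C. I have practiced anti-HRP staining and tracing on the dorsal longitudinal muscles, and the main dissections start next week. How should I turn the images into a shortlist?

The usual approach is to rank the lines by how much arbor they lose, and it could discard your best candidates. HRP labels neuronal membrane whether or not its synapses are intact. In aging mutants that fly poorly, arbors often lengthen or stay level while the synapses deteriorate, and the direction varies with background and perturbation. Build your shortlist on the fraction of boutons that retain synaptic markers.

1. Add presynaptic Synapsin and postsynaptic dPak to the HRP stain at both ages. Incubate with primary antibodies for 48 hours at 4°C.
2. Sample an identical volume in every fly, since a deeper stack contains more neurite. Take thirty 1 µm slices from the anterior surface of fiber D, at 63× with 2.5× zoom.
3. Trace neurites and mark boutons with only HRP displayed. Picking them by Synapsin would omit the very boutons that have lost it.
4. Fix each marker's threshold from young controls, then calculate 100 × positive boutons / all boutons for each animal.
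5. Calculate density as 1,000 × boutons / length in µm. Keep the raw counts beside it, because growth alone lowers density.
6. Test the genotype-by-age interaction for each mutant against its own background, allowing length to change in either direction. A background strain can itself gain length and lose density.
7. Shortlist the three lines whose marker loss most clearly exceeds that of their backgrounds, even if their arbors grew.

Score flight at both ages as well. Excess marker loss supports a maintenance defect, but it does not prove that transmission has failed.

The evidence for this pattern rests on single alleles and few animals, so use your first dissections as a pilot. They will show the direction and size of the changes, and how many flies you need before the ranking can justify your sequencing budget.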